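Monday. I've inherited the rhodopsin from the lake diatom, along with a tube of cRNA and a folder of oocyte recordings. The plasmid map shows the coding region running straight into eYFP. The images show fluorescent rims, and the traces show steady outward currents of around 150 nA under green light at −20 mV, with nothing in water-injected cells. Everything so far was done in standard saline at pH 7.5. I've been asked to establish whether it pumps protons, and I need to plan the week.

Do I need to clone anything first? A tag sitting directly on the C terminus can kill a rhodopsin's current, and fluorescent rims wouldn't rule that out. With flat traces, I would want an untagged version, plus one with an N-terminal leader and the Kir2.1 trafficking signal before eYFP. But this very fusion gives 150 nA. It works, and enough of it reaches the surface, so I'll keep it and get on with identifying the ion.

Today I'll inject about 30 ng of cRNA per oocyte. From the same batch, I'll prepare cells with a known proton pump and some water-injected controls. They will all sit at 16°C with 1 µM all-trans-retinal for two to three days, which leaves tomorrow for making solutions.

On Wednesday or Thursday, I'll begin in standard saline and record from −120 to +30 mV, taking light minus dark at each voltage. An outward pump should give outward current throughout, getting smaller toward the negative end.

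Next I'll swap sodium for N-methyl-D-glucamine, and then chloride for aspartate. If protons carry the charge, the response should persist through both changes. I'll return to standard saline between them so that I don't mistake rundown for ion dependence.

After that I'll vary external pH from about 5.6 to 8.8 and repeat the voltage steps. I expect less current in acid, where the pump works against a steeper gradient, but its direction should hold.

If the current reverses, I'll suspect a channel and resequence the plasmid before interpreting it. A single substitution at the conserved arginine in helix III can make a pump into a proton channel.

If it stays outward, survives both replacements and follows voltage and pH as expected, I'll report outward proton pumping on Friday.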